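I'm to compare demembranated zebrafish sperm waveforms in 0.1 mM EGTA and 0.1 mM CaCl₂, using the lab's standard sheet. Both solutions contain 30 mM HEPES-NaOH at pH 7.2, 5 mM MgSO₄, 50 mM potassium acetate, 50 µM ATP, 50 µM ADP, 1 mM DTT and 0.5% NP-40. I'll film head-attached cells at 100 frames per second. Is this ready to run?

An inherited recipe covering two conditions makes me pause, because it could sit comfortably within one group's limits and beyond the other's. The second group would then seem inactive through no fault of its own. With these sperm, the danger is generous ATP: at 150–200 µM, the EGTA cells can beat while the calcium cells all stop.

For that to happen, though, ATP has to be too high for the calcium group. The sheet specifies 50 µM, with 50 µM ADP, which supports beating at pCa 4 in this very species and buffer. I have no reason to alter it.

I'll run it as written, keeping the demembranated sperm on ice and using them within an hour. I'll trace at least five frames across a cycle for each flagellum, and report the fraction beating with the waveforms.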